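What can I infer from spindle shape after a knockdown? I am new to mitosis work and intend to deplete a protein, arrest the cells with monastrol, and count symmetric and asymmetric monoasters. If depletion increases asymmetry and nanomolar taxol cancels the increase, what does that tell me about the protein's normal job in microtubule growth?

It tells you that the protein is involved in spindle microtubule dynamics, and you should report it that way, with direction undetermined.

Because this phenotype is associated with faster plus-end growth, people tend to infer that the missing protein was holding assembly back. DRG1 is the counterexample. It promotes assembly, and HeLa cells depleted of it still make asymmetric monoasters that taxol rescues. One possibility is that losing either kind of regulator unbalances the aster.

Treat speed and role as two questions. For speed, not all labs get the same results, so check your own system by measuring EB3 comets in depleted and control mitotic cells together. The customary interpretation holds only if depletion makes the comets faster.

For role, ask whether purified protein increases or decreases tubulin polymerisation, remembering that inhibition shows only when controls assemble. Ask whether it protects polymer against cold, and whether depletion changes spindle regrowth after chilling, measured from time zero. Choose between promoter and inhibitor when the test-tube and cell results point the same way.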